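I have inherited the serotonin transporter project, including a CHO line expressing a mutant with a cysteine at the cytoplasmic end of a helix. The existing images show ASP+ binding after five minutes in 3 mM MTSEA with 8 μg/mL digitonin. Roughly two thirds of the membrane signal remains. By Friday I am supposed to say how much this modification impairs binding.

I cannot tell yet, because the remaining signal may come from transporters that MTSEA never reached. Even 3 mM does not guarantee entry. I will repeat the MTSEA curve at digitonin doses from zero to past 25 μg/mL, each normalized to its own reagent-free control. I want the lowest dose beyond which inhibition stops increasing, provided those controls still show fluoxetine-sensitive ASP+ binding at the membrane. I will consider the impairment partial only if neither extra digitonin nor extra MTSEA removes what is left.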